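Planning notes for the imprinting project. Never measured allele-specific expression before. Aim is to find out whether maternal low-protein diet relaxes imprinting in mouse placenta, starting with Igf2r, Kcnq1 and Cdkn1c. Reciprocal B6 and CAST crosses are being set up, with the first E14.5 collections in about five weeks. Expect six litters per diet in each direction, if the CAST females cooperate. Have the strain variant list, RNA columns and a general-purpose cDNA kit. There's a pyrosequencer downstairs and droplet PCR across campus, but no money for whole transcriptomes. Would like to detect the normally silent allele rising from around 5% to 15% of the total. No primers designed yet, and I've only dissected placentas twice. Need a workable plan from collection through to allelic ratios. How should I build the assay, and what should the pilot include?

I'll use RT-PCR and pyrosequencing, which should resolve 5% from 15%. The main trap is maternal tissue: all three genes are maternally expressed, so contamination can mask paternal reactivation.

1. This week, I'll choose two exonic SNPs per gene and design 100 to 200 bp amplicons, with one primer biotinylated and no variants under any primer. Crossing splice junctions excludes genomic DNA and the paternal antisense transcripts Airn and Kcnq1ot1, which could mimic relaxed imprinting because a general-purpose kit copies both strands. If an amplicon must sit within one exon that they overlap, I'll reverse transcribe with the reverse primer alone to copy sense RNA, switching to a tagged primer if a control with enzyme but no primer shows substantial self-priming.
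2. I'll test parental DNA where amplicons allow, then B6 and CAST templates mixed at 0, 5, 10, 15 and 50% in both directions, using quantified amplicons. Any assay that can't separate 5% from 15% moves to droplet PCR.
3. On spare E14.5 litters, I'll practice removing decidua and snap freezing a consistent labyrinth-enriched piece, keeping embryo tissue for sexing.
4. The pilot will take about six control hybrid placentas per direction through DNase treatment and duplicate reverse transcriptions of 500 ng, with no-RT controls and decidual Prl8a2 qPCR. I want duplicates within two or three percentage points, and real baselines, since Kcnq1 imprinting can weaken during gestation.
5. For the study, I'll run two placentas per sex per litter, blinded and with diets mixed across batches. I'll compare paternal fractions with litter as the unit, checking each cross direction separately to distinguish imprinting from strain bias.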